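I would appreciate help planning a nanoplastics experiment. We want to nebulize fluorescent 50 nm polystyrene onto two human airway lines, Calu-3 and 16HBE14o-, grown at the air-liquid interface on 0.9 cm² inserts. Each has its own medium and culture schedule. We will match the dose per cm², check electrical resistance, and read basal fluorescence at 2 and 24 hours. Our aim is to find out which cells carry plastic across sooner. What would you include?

Build the comparison around how much liquid covers each culture. An equal dose starts more dilute and farther from the cells in a deeper layer, and resistance readings will not reveal that. Among alveolar lines, MLE-12 can carry about 70 µm and A549 under 10 µm. MLE-12 passes much less 18 nm gold at two hours but catches up within a day, with depth the leading explanation. Whether that carries over to polystyrene and airway cells is an open question, which you can test as follows.

First, grow about ten spare inserts per line alongside the experimental ones. Just before exposure, pipette off their surface liquid and measure its volume. Divide by the area, with 1 µL/cm² equal to 10 µm. On your inserts, 0.9 µL represents 10 µm, and smaller recoveries give only an upper bound. Allow for the nebulized liquid too, which can add about 14 µm.

Second, collect three fractions at both times. Rinse the surface twice with 300 µL of PBS, then take the cells and basal medium separately. Compare their total with the dose deposited in empty wells. Roughly 75–80% recovery is the benchmark for gold, so check what your fluorescence assay achieves. The fractions show where particles are held up, but cannot tell late arrival from slow uptake.

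Third, and most important, test any depth difference. Top up the shallower culture to match the deeper one, adding 0.9 µL for every 10 µm required. Compare two-hour passage in that same line with and without the addition.

If the depths already match, look elsewhere for the cause of any lag. If they differ but topping up changes nothing, investigate the cells, their mucus and other secretions, or the insert coating. If topping up introduces a lag, try both lines at equal depth. There is no guarantee that this will close the gap, so check that it does before concluding that either cell type is faster.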